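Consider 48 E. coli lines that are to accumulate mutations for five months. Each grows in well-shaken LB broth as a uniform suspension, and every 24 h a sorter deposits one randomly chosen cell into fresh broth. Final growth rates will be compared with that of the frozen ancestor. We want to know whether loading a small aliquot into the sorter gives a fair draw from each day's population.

Begin with the cell that founds the next cycle. Divide its population into regions, with region i holding a fraction wᵢ of all cells and carrying a variant at frequency pᵢ. The overall frequency of the variant is p = Σwᵢpᵢ.

If a transfer takes a fraction sᵢ of its cells from region i, the chance of drawing that variant is q = Σsᵢpᵢ. The discrepancy is therefore q − p = Σ(sᵢ − wᵢ)pᵢ.

On agar, regions differ and a pick favors one of them. E. coli lines repeatedly taken from colony centers grow more slowly and tolerate stress better than lines taken from edges, even with one founder per cycle. Resuspending an entire colony sets sᵢ = wᵢ, which makes the sum zero.

These lines, however, grow as shaken suspensions. No cell occupies a lasting center or edge, so position can neither select variants nor alter how they arise. Every pᵢ has the same expected value, and q = p for an aliquot from anywhere. Load a small aliquot and sort one cell per line as planned.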